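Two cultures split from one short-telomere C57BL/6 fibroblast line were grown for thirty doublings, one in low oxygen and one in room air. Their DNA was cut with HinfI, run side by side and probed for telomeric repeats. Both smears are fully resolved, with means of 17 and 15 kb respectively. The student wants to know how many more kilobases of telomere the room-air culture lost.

Each terminal fragment runs from the last restriction site to the chromosome tip, so its mean length is M = S + T, where S is subtelomeric DNA and T is repeat DNA. In these mice S is roughly 10 kb, which must be removed for absolute lengths or comparisons with human cells.

Here both cultures come from one line and share S. Therefore M₁ − M₂ = (S + T₁) − (S + T₂) = T₁ − T₂. Subtract the means as usual and report an extra loss of about 2 kb.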